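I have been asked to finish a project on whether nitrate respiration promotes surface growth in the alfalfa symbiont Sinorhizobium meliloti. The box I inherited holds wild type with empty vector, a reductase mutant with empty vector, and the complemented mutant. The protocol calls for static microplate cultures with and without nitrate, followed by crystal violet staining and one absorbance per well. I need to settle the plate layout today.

I notice that everything in this box carries a plasmid. In Shewanella, a vector alone can thicken the ring at the air interface enough to obscure a twofold effect. I don't know whether that applies here, so I need the original plasmid-free wild type and mutant in both conditions too.

Where would nitrate act? I would expect it to matter at the bottom, where oxygen runs out. If only that region changes, the total changes by 1 + f(k − 1), with f its untreated share and k its fold change. A bottom holding one fifth of the dye could double and give me just 1.2-fold, which I could easily dismiss.

My priority is therefore to look before I dissolve. I'll use detachable strips, photograph the dry, stained wells from the side and beneath, and score both regions, with the bottom as my primary measure. Modest rings will mean that ordinary totals suffice. If rings are heavy or differ by strain, I'll quantify the bottom images, since extracting the regions separately is still unproven. I'll also check complementation with a nitrite assay.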